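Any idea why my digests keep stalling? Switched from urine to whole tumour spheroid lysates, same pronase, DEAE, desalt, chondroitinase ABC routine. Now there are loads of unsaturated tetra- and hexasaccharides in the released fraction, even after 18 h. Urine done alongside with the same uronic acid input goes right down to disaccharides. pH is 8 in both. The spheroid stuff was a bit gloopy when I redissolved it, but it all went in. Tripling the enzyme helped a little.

I'd suspect DNA. It makes lysates gloopy, survives pronase, copurifies on DEAE and can inhibit chondroitinase. Treat with Benzonase (about 100 U/mL, 2 mM MgCl2, pH 8) for an hour at 37 °C, wash on a 3 kDa filter and redigest. In future, do this before DEAE, after heat-inactivating the pronase.

Hyaluronan is the other good candidate. It's also viscous, counts towards uronic acid and is digested slowly at pH 8, leaving oligosaccharides. Remove it with Streptomyces hyaluronidase at pH 5 to 6, which spares CS, then filter out the fragments.

Compare untreated, nuclease-treated and hyaluronidase-treated aliquots to see which restores digestion. If neither does, follow ABC with chondroitinase ACII at pH 6 to finish resistant CS oligosaccharides.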